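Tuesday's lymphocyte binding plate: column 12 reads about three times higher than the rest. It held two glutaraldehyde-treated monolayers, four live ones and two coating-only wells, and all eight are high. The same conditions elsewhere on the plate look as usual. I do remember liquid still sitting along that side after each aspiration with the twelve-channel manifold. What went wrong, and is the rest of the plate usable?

Column 12 was almost certainly underwashed, probably because the end manifold channel is blocked or sitting high. Leftover liquid retains unbound lymphocytes, explaining why fixed, live and coating-only wells all rose together.

The rest is usable if its controls and replicates are within your normal range. Check column 11 for a smaller rise, exclude all of column 12 with the reason recorded, and repeat anything left short of replicates.

Before the next run, aspirate dyed water from a spare plate, then repeat with the manifold reversed.

- If the residue follows the channel, clear it with the cleaning wire and check its alignment and seal.
- If it stays on the same side, level the plate and holder.

Flush with distilled water after each use to prevent salt blockages.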